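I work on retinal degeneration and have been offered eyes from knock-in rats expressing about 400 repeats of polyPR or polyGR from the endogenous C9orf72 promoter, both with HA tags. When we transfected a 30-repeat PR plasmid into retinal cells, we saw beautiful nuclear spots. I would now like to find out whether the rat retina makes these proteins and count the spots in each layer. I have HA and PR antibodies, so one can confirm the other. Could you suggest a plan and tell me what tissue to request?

What stands out is that your spots came from a short, overexpressed protein, whereas these rats carry a long repeat under a native promoter. Such polyPR can be present and still leave sections looking like wild type, even while HA reveals polyGR clearly. Your antibodies also cannot confirm each other's negatives, since each needs enough epitope available in fixed retina.

Ask for snap-frozen retinas as well as fixed eyes, from both lines and wild-type littermates. Frozen brain would be a useful comparison.

Start with the transcript. Put one qPCR primer over an upstream exon junction and its partner in the tag, so that the same repeat-free product is amplified from both knock-ins and none from the normal allele. Normalize to a housekeeping gene, then to polyGR retina, using 2^(−ΔΔCt).

Next comes the decisive protein measurement. Homogenize retinas in RIPA supplemented with 2% SDS, sonicate, and centrifuge for 20 minutes at 13,000g at room temperature. Run the supernatant in an electrochemiluminescence sandwich assay for each dipeptide. Judge signal against wild type, and use the other knock-in to exclude cross-reaction. The two assays are on separate scales unless you calibrate them.

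Then stain a handful of sections with each antibody. PolyGR tissue will tell you whether anti-HA works, and a specimen with known PR aggregates is the best check on anti-PR. Go on to layer counts only if knock-in staining exceeds wild type.

Should the extract be positive and the sections blank, publish both with the RNA data, and conclude that the retina expresses polyPR at an undetermined location. Do not assign it the polyGR layers, but do continue looking for degeneration. Should the extract be negative, check the detection limit and the integrity of the repeat.

I am extrapolating from sparse evidence in mouse brain and spinal cord, so let your pilot decide. The cause is unsettled, and I know of no demonstrated way to recover the staining.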